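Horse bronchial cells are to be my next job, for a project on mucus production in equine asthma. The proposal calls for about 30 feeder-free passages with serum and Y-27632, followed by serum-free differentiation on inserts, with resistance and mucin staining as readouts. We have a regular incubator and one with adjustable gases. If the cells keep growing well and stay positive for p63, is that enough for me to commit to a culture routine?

Ordinarily I'd expand in room air and trust those signs, but they don't prove that cells can differentiate. Pig airway cells grown that way can look fine for 30 passages and then collapse during differentiation, which expansion at 2% O₂ prevents. For horse cells, both the problem and the benefit are only possibilities. I'll bank early, expand at 2% and ambient oxygen side by side from isolation, then differentiate late cells for 21 days at ambient oxygen with 10 µM Y-27632. I'll commit only to a routine that yields intact sheets with cilia and mucins.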